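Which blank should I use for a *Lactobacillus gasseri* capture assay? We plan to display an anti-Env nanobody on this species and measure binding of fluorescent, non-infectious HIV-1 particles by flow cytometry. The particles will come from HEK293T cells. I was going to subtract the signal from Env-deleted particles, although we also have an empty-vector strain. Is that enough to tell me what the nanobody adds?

Subtract Env-bearing particles on empty-vector cells instead. On *L. rhamnosus*, Env-deleted particles label roughly three times as many empty-vector cells as Env-bearing ones, overstating background. Your species may behave similarly.

Run both particles on both strains, with and without 50 mM methyl-α-D-mannopyranoside during binding. In *L. rhamnosus*, this sugar cuts Env-deleted sticking about four- to sixfold but leaves Env-bearing background unchanged, so the Env-deleted blank becomes too low. Keep the sugar if it reduces that sticking and preserves Env-bearing binding to your display cells. Either way, report display minus empty-vector signal with Env-bearing particles.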